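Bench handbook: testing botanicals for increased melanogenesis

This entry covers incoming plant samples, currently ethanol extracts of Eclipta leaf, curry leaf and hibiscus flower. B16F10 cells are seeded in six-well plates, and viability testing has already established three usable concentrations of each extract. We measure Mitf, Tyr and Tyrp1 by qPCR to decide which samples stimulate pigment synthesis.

Most people begin with extract versus vehicle, plus a positive control. That design can miss extracts that magnify keratinocyte signals, because the dish contains no keratinocytes. The control still responds because it provides its own stimulus.

1. Run an αMSH series spanning 0.02 to 20 nM. Keep the largest dose that changes neither transcripts, tyrosinase nor melanin, probably near 0.2 nM. Higher doses risk masking an effect.
2. Apply each extract both alone and together with that dose. Never reject a sample without the combination, because it may work only there.
3. Include vehicle, low αMSH and 20 nM αMSH controls to check baseline and responsiveness. Equalize ethanol and omit phenol red to avoid interference.
4. Harvest at 72 hours and compute 2^(−ΔΔCt) against the corresponding extract-free wells. Test the extract-by-αMSH interaction by two-way ANOVA on ΔCt, which shows whether the effect depends on hormone.
5. Verify hits with low αMSH present, reading L-DOPA oxidation at 475 nm and melanin at 405 nm. Subtract extract blanks, since botanicals absorb light, and normalize to protein.

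How often this recovers a negative is unknown, so log both outcomes.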